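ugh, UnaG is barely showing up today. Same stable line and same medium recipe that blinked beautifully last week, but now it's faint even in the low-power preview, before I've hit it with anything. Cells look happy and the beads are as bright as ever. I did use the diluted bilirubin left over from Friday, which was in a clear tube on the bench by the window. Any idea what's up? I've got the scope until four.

It's almost certainly the bilirubin. It breaks down quickly in daylight, especially when dilute, and UnaG only fluoresces with intact bilirubin bound. Your beads and happy cells suggest that everything else is fine, so you should have time to rescue the session.

1. Discard Friday's tube and thaw a stock that has been kept dark. If there isn't one, dissolve powder in DMSO at 1 mM (about 0.6 mg/mL).

2. Dilute it into warm imaging medium at your usual concentration, or about 1 µM, and wrap the tube in foil.

3. Take a low-power image, replace the medium completely, and image again with identical settings after five to ten minutes. A clear jump in brightness confirms the cause, and you can carry on with that dish.

If it stays faint, try bilirubin freshly made from powder in case the stock has also gone off, and check that no extra serum or BSA got into the medium, since albumin soaks it up. If that fails, compare your preview settings with last week's and try another dish. Cells that remain dim may have lost expression, so use the brightest today and thaw an earlier passage.

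For next time, freeze single-use stock aliquots in the dark and make the dilution on the day.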